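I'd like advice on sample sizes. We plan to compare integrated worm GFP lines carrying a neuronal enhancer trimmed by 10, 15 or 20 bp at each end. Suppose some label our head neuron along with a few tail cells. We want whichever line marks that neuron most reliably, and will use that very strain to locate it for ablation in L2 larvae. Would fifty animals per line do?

Expression that survives trimming, especially with extra cells, invites the conclusion that the missing sequence was unimportant. Yet a part can behave differently alone and within the whole. A core that works without flanks can be silent between substituted ones, for reasons still unknown, so your series could understate what the ends contribute.

That may well be true of your enhancer, but it cannot change which strain wins. You will use exactly the DNA and insertion that you scored, and you are making no claim about the flanks. Substitution constructs would add nothing to this choice.

Fifty per line will reveal large differences, though it won't resolve a few percentage points. Score L2 larvae on the ablation microscope, and keep the line in which the neuron is most consistently identifiable.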